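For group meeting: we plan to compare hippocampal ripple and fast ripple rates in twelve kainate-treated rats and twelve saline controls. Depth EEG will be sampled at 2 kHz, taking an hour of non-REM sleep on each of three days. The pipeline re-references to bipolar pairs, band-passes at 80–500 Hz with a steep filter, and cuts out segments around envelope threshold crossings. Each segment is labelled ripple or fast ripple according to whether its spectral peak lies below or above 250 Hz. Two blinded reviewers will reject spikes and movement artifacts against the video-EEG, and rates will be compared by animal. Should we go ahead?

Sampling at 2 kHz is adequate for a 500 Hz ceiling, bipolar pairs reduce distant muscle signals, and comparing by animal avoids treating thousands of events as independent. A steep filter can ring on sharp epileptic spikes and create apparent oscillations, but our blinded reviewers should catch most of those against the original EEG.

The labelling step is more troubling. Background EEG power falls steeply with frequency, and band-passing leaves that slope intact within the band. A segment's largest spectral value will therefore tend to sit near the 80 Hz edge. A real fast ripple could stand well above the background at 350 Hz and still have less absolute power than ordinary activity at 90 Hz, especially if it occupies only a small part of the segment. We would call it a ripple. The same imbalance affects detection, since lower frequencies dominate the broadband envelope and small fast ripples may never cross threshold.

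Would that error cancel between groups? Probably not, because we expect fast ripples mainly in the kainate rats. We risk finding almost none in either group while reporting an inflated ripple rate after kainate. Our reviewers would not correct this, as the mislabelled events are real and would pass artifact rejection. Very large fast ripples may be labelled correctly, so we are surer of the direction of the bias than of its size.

A peak near the 80 Hz edge could have another source too. Could our method ever tell us that an event was slower than a ripple? It could not, because we remove those frequencies before measuring. Yet the hippocampus produces large gamma bursts, and a brief one centred near 70 Hz has a spectrum broad enough to reach into the passband, however sharp the cutoff. Being a true oscillation, it would survive review and risk inflating the ripple rate, perhaps unequally in the two groups.

The recordings can proceed, provided we save the wideband signal. We should find candidates with a separate threshold for each band, then return to the unfiltered trace and look for peaks standing clear of the background, starting well below 80 Hz and allowing for line noise. Each rat then gets gamma, ripple and fast ripple rates, with two labels allowed where there are two peaks. For borderline events we can check raw cycle spacing, since cycles longer than 12.5 ms indicate gamma.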